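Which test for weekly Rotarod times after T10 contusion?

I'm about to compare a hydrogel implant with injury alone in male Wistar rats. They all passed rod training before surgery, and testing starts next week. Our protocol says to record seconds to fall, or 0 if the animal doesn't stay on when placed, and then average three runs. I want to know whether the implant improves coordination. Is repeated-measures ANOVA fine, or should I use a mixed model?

Neither can tell "couldn't" from "wouldn't." Possibly a third to a half of your rats won't try, and their zeros would add noise and shrink any difference.

Decide now that trying means grabbing with the forepaws and struggling to stay on. Log that, blinded, separately from time. Average the tries, keeping 0 s for real inability. If two rested retries bring no effort, mark refusal and leave time blank.

Report refusals per group and week, then rerun with them as zeros, since refusal might signal impairment. The criterion isn't validated, so get a second blinded opinion on video.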